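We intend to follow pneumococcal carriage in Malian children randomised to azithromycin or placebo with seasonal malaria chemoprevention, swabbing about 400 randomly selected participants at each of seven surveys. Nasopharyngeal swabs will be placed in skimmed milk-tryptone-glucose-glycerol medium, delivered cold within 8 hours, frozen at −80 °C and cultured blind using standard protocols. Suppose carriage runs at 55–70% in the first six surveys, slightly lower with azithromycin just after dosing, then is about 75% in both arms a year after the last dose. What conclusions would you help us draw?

Two comparisons are available: the randomised one between arms, and the observational one between surveys. With about 200 children per arm, a between-arm difference has a 95% margin of roughly nine percentage points. Each survey's overall prevalence has a margin of about four to five points, before any clustering. A final value of 75% is thus clearly above 55%, but only marginally above 70%.

A laboratory error confined to the last survey could raise both arms together, and blinding would not prevent it. However, most storage and culture failures lose pneumococci. Inflating a true 65% to 75% would require about 40 false positives among 140 non-carriers, which is implausible with standard optochin and bile solubility identification. Carriage of 75% is also ordinary in young West African children. Unless control records show an anomaly, there is no good reason to discount it.

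The more relevant caution is that the final survey may differ in season, age mix and recent drug exposure. Sulfadoxine-pyrimethamine has some antibacterial activity, so the end of chemoprevention could contribute in both arms. Such influences can readily move carriage by five to ten points. They limit explanations of the rise, but leave the concurrent comparison between arms intact.

The reasonable conclusion is that carriage stayed common, and that azithromycin produced at most a modest, temporary reduction, best estimated by combining the post-dosing surveys. A year after the last dose there was no detectable difference between arms, although a small one cannot be excluded. The 75% should be reported as a credible prevalence, and it is not evidence of an azithromycin rebound, since placebo recipients reached the same level. Equal carriage does not establish equal macrolide resistance, which requires susceptibility testing of the isolates.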